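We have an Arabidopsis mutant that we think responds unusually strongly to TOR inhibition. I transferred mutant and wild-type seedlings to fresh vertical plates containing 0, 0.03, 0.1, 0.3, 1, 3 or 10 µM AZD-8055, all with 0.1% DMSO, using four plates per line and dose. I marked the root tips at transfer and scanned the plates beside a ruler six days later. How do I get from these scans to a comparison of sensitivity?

Use the six-day growth to build ordinary dose-response curves. A total misleads when a drug stops acting partway through the assay. That can happen with poorly soluble compounds such as rapamycin, whose effect on plates may vanish in a day or two, and then you need daily measurements to find the active period. You used AZD-8055, which gives sustained inhibition, so the scans you have are adequate.

1. Set the scale from the ruler and trace each root from its transfer mark to its final tip. This excludes growth made before treatment.

2. Average the roots on each plate. The plates are your replicates, giving four values per line and dose.

3. Divide each plate's value by the mean for the same line on DMSO alone. This keeps a naturally short root from being mistaken for a sensitive one.

4. Plot relative growth against log concentration and fit a sigmoidal curve for each line, with the solvent controls defining the top. Check that the curves follow the points and that your doses bracket half of control growth.

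5. Read off the concentration at which each curve crosses 0.5. Expect something near 0.6 µM for wild type, although your conditions may shift it.

6. Divide the mutant's concentration by the wild type's. Obtain a confidence interval by resampling plates within each line and dose, including the controls, and repeating the normalisation and fit.

7. Report both curves, both concentrations and their ratio. A ratio below 1, with an interval that excludes 1, supports greater sensitivity in the mutant.

A series like yours can resolve a difference of about twofold. The conclusion will concern sensitivity to TOR kinase inhibition. It will not address FKBP12, because AZD-8055 does not need that protein to act.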